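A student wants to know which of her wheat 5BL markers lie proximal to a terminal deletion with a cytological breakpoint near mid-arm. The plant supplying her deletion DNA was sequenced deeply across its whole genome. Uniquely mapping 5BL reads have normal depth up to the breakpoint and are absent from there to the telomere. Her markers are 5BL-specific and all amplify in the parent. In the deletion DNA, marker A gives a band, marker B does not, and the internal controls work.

1. When can a band wrongly suggest a proximal position?

This happens when supposedly deleted sequence survives somewhere in the genome. Wheat 1AL6, for example, retains some distal markers that 1AL3 lacks, so its losses do not nest.

2. Could that be happening in her plant?

No. Whole-genome sequencing would detect retained distal segments wherever they sat, and it found none in the plant she tested.

3. How should she assign the markers?

She should apply the usual rule, placing A proximal to the breakpoint and B distal to it.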